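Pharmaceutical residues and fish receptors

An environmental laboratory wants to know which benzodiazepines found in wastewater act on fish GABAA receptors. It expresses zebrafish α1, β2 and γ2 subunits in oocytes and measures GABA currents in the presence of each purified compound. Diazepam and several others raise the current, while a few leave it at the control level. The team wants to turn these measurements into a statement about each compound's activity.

A recorded current reflects all of a compound's actions together. As a simple model, let classical-site potentiation multiply it by P and inhibition elsewhere multiply it by H. Then:

A = I(GABA + compound) / I(GABA) = P × H

Finding A = 1 cannot distinguish inactivity from P = 1/H. A second measurement is needed. Flumazenil blocks the classical site, setting P to 1:

B = I(GABA + flumazenil + compound) / I(GABA + flumazenil) = H

This denominator accounts for flumazenil's own effect. A flat A with a falling B therefore suggests opposing actions.

Because both factors depend on concentration, measure both ratios over roughly 1–3000 nM for every apparently inactive compound, especially 4′-halogenated ones. Use EC10 GABA, pre-application and 3 µM flumazenil, first confirming that it abolishes diazepam potentiation at the fish receptor. Correct against time-matched controls. Require at least four independent experiments and a concentration-dependent fall whose plateau's confidence interval excludes 1.

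Multiplication is an assumption, and the slender evidence for masking may not extend to fish. Check by disabling the benzodiazepine site, which should expose inhibition without flumazenil.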